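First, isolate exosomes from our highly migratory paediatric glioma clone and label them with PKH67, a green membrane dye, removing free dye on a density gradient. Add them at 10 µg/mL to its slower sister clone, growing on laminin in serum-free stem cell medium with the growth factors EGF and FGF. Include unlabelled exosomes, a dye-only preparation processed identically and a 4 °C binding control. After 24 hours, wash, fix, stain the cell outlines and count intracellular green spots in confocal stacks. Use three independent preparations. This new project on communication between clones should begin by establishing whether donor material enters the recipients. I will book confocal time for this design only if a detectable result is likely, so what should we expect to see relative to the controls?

The first thing that could leave us with blank images is too little material. A microgram of exosome protein typically corresponds to hundreds of millions of particles or more, so 10 µg/mL should supply thousands per cell at ordinary culture densities. Single vesicles are dim, but endocytosis gathers many into each endosome, and PKH67 remains fluorescent in acidic compartments. Over 24 hours, that should build spots bright enough for confocal detection.

Could the culture conditions prevent entry? Glioma cells take up exosomes readily, partly through surface heparan sulfate, and nothing listed should block that route. EGF tends to encourage macropinocytosis, the absence of serum removes competing serum vesicles, and laminin keeps cells spread and accessible. Slow migration does not imply slow endocytosis, so the recipient clone gives us no particular reason for concern.

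A misleading positive is the next risk, because PKH67 forms aggregates that resemble vesicles and can be internalised. Here the gradient separates most of them from the exosomes, and the identically processed dye-only preparation estimates what gets through. Vesicles stuck to the surface could also mislead us, but stacks with cell outlines let us place spots inside the cell, and at 4 °C binding continues while endocytosis essentially stops. Internal spots would not prove that cargo reaches the cytosol, but our present question is only whether donor material enters.

We should expect clear green puncta in many, probably most, recipients at 37 °C, varying in number between cells and often concentrated around the nucleus. Unlabelled exosomes should give only autofluorescence, the dye-only preparation should give few or no spots, and the cold control should show weak, mainly peripheral signal with very few internal puncta. The exact counts are hard to predict, but a clear excess over all three controls is very likely, and it should recur across the three preparations. It is worth booking the confocal time for the design as it stands.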